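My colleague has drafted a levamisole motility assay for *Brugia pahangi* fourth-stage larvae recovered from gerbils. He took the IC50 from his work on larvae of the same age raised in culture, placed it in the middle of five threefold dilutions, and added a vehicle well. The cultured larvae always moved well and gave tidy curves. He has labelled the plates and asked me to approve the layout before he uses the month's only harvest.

Raise the top dose, which is currently only nine times the cultured IC50. In heartworm, cultured larvae move well despite being stunted, and host-reared larvae can be far less drug-sensitive. If *Brugia* behaves similarly, this plate could miss the whole curve. Keep one dose near the old IC50 and spread the others upward to 300–1,000 times it, solubility permitting. The heartworm evidence is limited and may not transfer, so measure the shift by running cultured larvae alongside. If immotility never reaches 50%, report the IC50 as above the highest usable dose.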